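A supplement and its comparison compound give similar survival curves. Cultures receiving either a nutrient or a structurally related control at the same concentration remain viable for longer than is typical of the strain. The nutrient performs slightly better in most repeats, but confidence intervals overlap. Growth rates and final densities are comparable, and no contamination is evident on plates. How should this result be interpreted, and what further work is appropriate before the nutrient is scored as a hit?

The nutrient should not yet be scored as a hit. It has no demonstrated advantage over the comparison compound, and survival beyond what is typical of the strain does not establish that either one works.

The likeliest explanation is a shifted baseline, since medium batch, aeration and evaporation all affect survival. Next is a real effect shared by both compounds, either through pH or osmolarity, or because the supposed control is itself metabolized or sensed. In yeast, for example, D-serine can prolong survival at high doses without replacing L-serine as a nutrient or changing medium pH. If your control is also active, using it as the only baseline understates the nutrient's benefit. Comparable growth and clean plates argue against growth restriction and contamination, but do not separate these possibilities.

The quickest test is to run both compounds alongside untreated and vehicle cultures, using one batch of medium and matched starting pH. Include an osmotic control, such as sorbitol if the organism does not use it, and a known lifespan-extending treatment. Randomize flask positions, weigh the flasks to track evaporation, and measure pH again in stationary phase.

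If untreated cultures live equally long, the baseline has moved. If the osmotic control reproduces the benefit, or buffering removes it, a general effect on the medium is likely. If both compounds still outperform these controls, test both at about five concentrations in threefold steps, add a second analogue, and check spent medium for consumption. A transport or catabolic mutant can then show whether uptake or metabolism is required. Start at a dose where only the nutrient works, if there is one, because other effects at high doses can hide that requirement.

The nutrient's slight edge also deserves a paired analysis, because overlapping intervals can conceal a consistent difference within runs. Calculate the difference in area under the survival curve for each existing repeat, put a confidence interval on the mean difference, and use the variability to size a confirmation of at least three independent experiments.

Set the minimum worthwhile effect beforehand. Score the nutrient as a hit if it reproducibly exceeds the matched vehicle by that margin, and call it specific only at doses where it also beats the analogue.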